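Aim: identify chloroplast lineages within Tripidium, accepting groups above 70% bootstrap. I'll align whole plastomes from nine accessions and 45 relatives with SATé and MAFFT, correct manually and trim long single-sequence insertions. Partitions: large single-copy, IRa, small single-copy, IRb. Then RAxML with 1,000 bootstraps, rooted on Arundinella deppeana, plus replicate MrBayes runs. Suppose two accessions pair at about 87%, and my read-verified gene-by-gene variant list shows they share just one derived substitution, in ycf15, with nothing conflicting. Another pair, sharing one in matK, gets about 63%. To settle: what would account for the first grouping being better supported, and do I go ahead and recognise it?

Your two support values are worth comparing with what resampling alone predicts. A bootstrap replicate draws as many columns as the alignment contains, here roughly 140,000, so any given column is missed with probability about e⁻¹, or 37%. A grouping resting on one uncontradicted site should therefore appear in about 63% of replicates, just as your matK pair does. With two supporting columns, both are missed with probability e⁻², giving about 86.5% support.

That matters because matK lies in the large single-copy region, whereas ycf15 lies in the inverted repeat. By including IRa and IRb, you enter the ycf15 substitution twice, although your gene-by-gene list shows it once. The copies are homogenised by gene conversion, and short reads generally cannot distinguish them, so they represent one mutational event.

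Could the slower substitution rate in the repeat make that change more convincing? It makes a parallel origin somewhat less likely, but cannot help a replicate that never samples the site. Additional intergenic changes could also raise support, if your list omits them, but duplication already explains the entire 24-point gap. Sampling noise with 1,000 replicates is only about one or two points.

The first pair is almost certainly better supported because its single substitution is counted twice, so don't recognise it on this result. Remove one repeat and rerun both RAxML and MrBayes, which shares the duplication. Expect the pair to persist but fall to about 63%, below your threshold, and recheck any other groups that depend on repeat sites.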